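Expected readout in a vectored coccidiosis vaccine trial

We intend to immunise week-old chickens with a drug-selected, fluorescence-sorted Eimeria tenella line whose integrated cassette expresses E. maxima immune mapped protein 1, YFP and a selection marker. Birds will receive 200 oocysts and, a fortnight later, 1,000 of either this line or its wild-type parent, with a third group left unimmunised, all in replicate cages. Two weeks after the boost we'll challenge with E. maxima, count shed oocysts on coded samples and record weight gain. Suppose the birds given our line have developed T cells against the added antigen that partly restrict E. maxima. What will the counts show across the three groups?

Birds given the transgenic line should shed the fewest E. maxima oocysts, though they will still shed some. The wild-type and unimmunised groups should both shed heavily, with the wild-type group similar or slightly lower.

Immunity to Eimeria is largely species-specific, so E. tenella alone gives little protection against E. maxima. T cells recognising the added antigen will reduce parasite development in the intestine and therefore oocyst output. Weight gain may also be better, though it is a noisier readout.

The cassette could alter the line's multiplication, making equal doses give somewhat unequal exposure. To change the ranking, however, that difference would have to produce substantial cross-species protection, which a little more or less E. tenella is unlikely to do. Any fitness cost would mainly reduce antigen delivery, and these birds have already developed effective T cells. The immunising infections should also have largely cleared by challenge. The reduction relative to the wild-type group therefore measures the partial protection conferred by the added antigen.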